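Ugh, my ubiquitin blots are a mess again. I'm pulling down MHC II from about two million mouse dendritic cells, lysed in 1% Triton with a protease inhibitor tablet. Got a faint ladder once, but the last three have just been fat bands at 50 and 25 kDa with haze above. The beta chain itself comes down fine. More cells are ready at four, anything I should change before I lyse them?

Yes, add fresh N-ethylmaleimide (NEM) to the lysis buffer, and change how you detect the blot. Standard tablets don't adequately block deubiquitinases, so you're probably losing the ladder in the lysate. The 50 and 25 kDa bands are almost certainly heavy and light chains from your IP antibody.

For four o'clock:

- Make 0.5 M NEM in ethanol (about 63 mg/mL) and dilute it to 20 mM just before use. Keep the tablet, and leave out DTT and mercaptoethanol, which quench NEM.
- Use unstimulated cells and handle them gently. Maturation shuts down MHC II ubiquitination, which could also explain the inconsistency, so stain a few for CD86.
- Pool five to ten million cells if you can, since only a fraction of beta chain is modified.
- Lyse on ice for 20 to 30 minutes, clear, and immunoprecipitate for one to two hours in the cold, keeping NEM in the washes.
- Include antibody and beads without lysate. Any bands or haze in that lane come from your reagents.

For the blot, use HRP-conjugated anti-ubiquitin, such as P4D1, or a biotinylated version with streptavidin-HRP. Failing that, use a secondary that prefers native IgG, such as TrueBlot. Covalently coupled IP antibody also helps, but don't delay today's cells to make it. Expect the ladder to start near 40 kDa and climb in roughly 8 kDa steps, straight through the heavy chain. Boil the samples, because peptide-loaded MHC II dimers can survive SDS at room temperature.

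If you can spare cells, treat some overnight with LPS as a negative control, in which the real ladder should fade. If the blot is clean but empty, check that the input lane shows a strong ubiquitin smear before scaling up. And if you need to order detection reagents, do the IP today and freeze the eluates.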